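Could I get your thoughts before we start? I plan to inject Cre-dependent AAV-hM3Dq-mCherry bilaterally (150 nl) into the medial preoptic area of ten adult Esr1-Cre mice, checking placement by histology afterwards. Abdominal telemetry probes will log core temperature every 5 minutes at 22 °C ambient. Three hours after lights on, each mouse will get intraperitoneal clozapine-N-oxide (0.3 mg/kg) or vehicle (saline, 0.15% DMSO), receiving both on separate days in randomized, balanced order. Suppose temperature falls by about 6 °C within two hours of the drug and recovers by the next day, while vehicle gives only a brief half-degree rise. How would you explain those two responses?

I start with what the drug should do to these cells. hM3Dq couples to Gq, so clozapine-N-oxide will excite the Esr1-expressing neurons that carry it. The medial preoptic area controls heat production and heat loss, and driving its cooling pathways suppresses brown-fat thermogenesis, lowers metabolism and can dilate tail vessels. A mouse at 22 °C is well below thermoneutrality and spends much of its energy keeping warm, so withdrawing that heat could readily cost it 6 °C in two hours.

Could the drug do this without the receptor? Some clozapine-N-oxide converts to clozapine, which can cause hypothermia, and vehicle doesn't control for that. However, a fall this deep would need roughly milligram-per-kilogram doses of clozapine itself, whereas only a small fraction of your 0.3 mg/kg will be converted. I would expect little or no cooling from that route. A few mCherry-only mice given the drug would document this.

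I also wonder about spontaneous torpor or the normal daytime temperature dip. Fed mice at this temperature rarely enter deep torpor, and the circadian swing is only around 1 to 2 °C. Each mouse also receives vehicle at the same hour, so neither accounts for the difference.

I would therefore read the fall as a regulated, torpor-like hypothermia caused by activating preoptic Esr1 neurons, provided histology confirms the placement. Recovery follows as the drug clears, the neurons return to their usual activity and thermogenesis resumes. This shows that activating them is sufficient to lower temperature, though not that natural torpor requires them. The brief half-degree rise after vehicle is ordinary stress hyperthermia from handling and injecting a resting mouse, with 0.15% DMSO too dilute to matter. The same stress occurs on drug days but is soon overwhelmed by the cooling.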